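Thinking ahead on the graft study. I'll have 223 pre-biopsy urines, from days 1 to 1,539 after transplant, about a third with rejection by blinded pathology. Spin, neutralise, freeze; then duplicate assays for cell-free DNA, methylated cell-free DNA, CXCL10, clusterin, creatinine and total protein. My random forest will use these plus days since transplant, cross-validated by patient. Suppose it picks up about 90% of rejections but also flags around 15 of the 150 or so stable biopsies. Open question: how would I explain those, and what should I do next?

Picture a tubular cell in one of those fifteen grafts. If it meets interferon, it makes CXCL10. If stressed, it makes clusterin, and if it dies, it spills DNA. It responds much the same way whether the cause is rejection, BK virus or bacterial infection. Its products join urine from the whole kidney, while the needle samples a sliver, so patchy or early rejection could also reach your tube and miss the slide. Either source could plausibly account for several flags.

In the first days, that cell has just been chilled, starved of oxygen and reperfused, so it sheds DNA and leaks protein without any rejection. This could raise scores or obscure an early rejection. To explain most of your flags, though, at least eight or so would have to come from roughly the first two weeks. Your samples span four years and the forest knows the day, so I would expect a few at most, unless early biopsies are heavily represented.

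Once released, the DNA waits in the bladder and then the cup, exposed to nucleases, which mostly lower the signal. Leukocytes bursting before the spin could raise it, but that needs cell-rich urine or a delay, and points back to infection. Collection before biopsy spares it any needle injury.

I would report the fifteen as false positives against biopsy, giving about 90% specificity. They are likeliest to be a mixture of other inflammation or injury and borderline scores, perhaps with some missed rejection, and the panel alone cannot apportion them. Check their sampling days, processing times, urinalysis, cultures, BK load and donor-specific antibodies, and rerun the model without the first two weeks. Have the slides reread blind among unflagged controls. Then compare rejection and graft function over the next six to twelve months in flagged and unflagged stable patients. Only an excess of later rejection would support calling the flags early warnings.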